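An electrophysiologist would naturally assume that a tagged channel reaching the cell surface at the right size is working. Yet human TRPM2 with three HA epitopes on its end passes both tests and responds only feebly, probably because the tag upsets an adjacent gating domain. Labelling can leave a protein plentiful but disabled.

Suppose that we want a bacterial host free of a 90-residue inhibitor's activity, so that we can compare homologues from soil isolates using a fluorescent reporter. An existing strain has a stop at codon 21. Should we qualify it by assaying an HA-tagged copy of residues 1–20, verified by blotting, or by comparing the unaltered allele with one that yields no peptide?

The tagged fragment corresponds to the channel, and its band to surface expression: both show presence alone. If the tag suppresses inhibition, we could accept a host whose reporter is already repressed, and good homologues would appear to add little.

Although the evidence comes from a single protein, such a remnant can apparently be fully active when bare and inactive when tagged. TRPM2 largely tolerates one epitope, but twenty residues may not, so an inactive fusion proves no null.

Choose the second comparison. Put a stop at codon 2, eliminate downstream in-frame starts, and assay both alleles with wild type and an empty control. If the existing allele gives less fluorescence than the new one, build the host with the new one.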